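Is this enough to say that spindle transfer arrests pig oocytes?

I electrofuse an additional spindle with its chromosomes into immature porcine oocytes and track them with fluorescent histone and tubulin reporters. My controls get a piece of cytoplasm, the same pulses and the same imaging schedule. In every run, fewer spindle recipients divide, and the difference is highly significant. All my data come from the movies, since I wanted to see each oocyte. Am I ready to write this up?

Best answer: You can write that division was less frequent during live imaging, adding that greater sensitivity to imaging could explain it. To claim more, you need oocytes you haven't watched.

Your controls tell you how well a cytoplasm recipient copes with the microscope. A spindle recipient might cope much worse and yet divide normally in an incubator. That would happen in every run and could give a tiny P value.

From each new batch, assign some recipients and some controls to filming, and culture the rest unfilmed. Give them all the same reporters, pulses and medium. Check for polar bodies at a common endpoint, then make spreads, because extrusion alone doesn't prove segregation.

Now work out how far recipients fall behind controls in each setting. Similar gaps support your interpretation. A smaller gap without filming means that only this portion belongs to the transfer alone. No gap, with a suitably tight confidence interval, means the arrest requires imaging conditions.

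Meanwhile, look up your usual maturation rate. Filmed controls that fall below it are a warning, although matching it doesn't clear you.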